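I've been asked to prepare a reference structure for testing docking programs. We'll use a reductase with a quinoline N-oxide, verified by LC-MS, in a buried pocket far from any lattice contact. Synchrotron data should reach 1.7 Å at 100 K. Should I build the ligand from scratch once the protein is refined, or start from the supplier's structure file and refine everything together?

Crystal packing is the usual objection to a reference pose, but no neighbouring molecule touches this pocket.

I'm more concerned that the compound is identified before a harsh readout and never afterwards. Detection can do chemistry of its own, and the product then gets taken for the starting material. Protein chemists meet this when subunits joined by a fragile sulfur bridge appear single on a gel, probably because the labelling meant to reveal the sulfur splits them.

My weak link is N–O. In these ligands the oxygen can migrate to carbon even in a cooled crystal, probably driven by X-rays and most likely giving the 2-quolone. Restraints from the supplier's file would hide that, and we would score docking programs against the wrong molecule.

I'll build from scratch. With no ligand or waters in the pocket, I'll calculate a difference map, settle the ring's orientation and look for the oxygen. If it sits on nitrogen, the N-oxide stays. If it seems to sit on carbon, I'll refine both candidates identically and compare residual peaks and oxygen B-factors. Should the quolone win, I'll deposit it under its own chemical definition, record what we added, and keep it out of the N-oxide benchmark.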